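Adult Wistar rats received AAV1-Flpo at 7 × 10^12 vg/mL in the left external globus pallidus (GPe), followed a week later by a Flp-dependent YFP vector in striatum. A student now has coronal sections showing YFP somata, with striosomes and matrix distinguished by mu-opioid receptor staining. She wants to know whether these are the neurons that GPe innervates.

GPe boutons favor matrix roughly fivefold, whereas GPe-projecting neurons are equally dense in both compartments. Transsynaptic labeling should therefore follow traced terminals, and retrograde labeling should follow FluoroGold injected into GPe. Obtain both references, and calculate matrix/(matrix + striosome) over equal areas: V for virus, T for FluoroGold.

Assuming unbiased reporting and FluoroGold-like uptake, a retrograde share R contributes R(1 − T) to the striosomal fraction, so R ≤ (1 − V)/(1 − T).

Projection size alone misleads: this preparation appears to label mainly recipients despite massive reverse connectivity. Laboratories disagree, so check your own animals.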